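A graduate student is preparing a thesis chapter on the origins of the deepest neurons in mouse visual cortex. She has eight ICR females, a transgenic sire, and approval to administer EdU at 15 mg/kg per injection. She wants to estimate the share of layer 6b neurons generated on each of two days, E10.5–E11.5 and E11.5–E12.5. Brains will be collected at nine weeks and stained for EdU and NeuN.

1. The usual approach is to inject every four hours so that no S phase is missed, but this can leave no adults to examine. Why?

Pups may be stillborn or abandoned, and tolerance appears to depend on stage. She should expect to lose somewhat under half with the earlier window and nearly all with the later one. Whether EdU toxicity or handling stress is responsible remains unclear.

2. How should she schedule the injections?

She should put survival first and use separate dams for each day. The earlier window can take six injections four hours apart, with extra pups planned. The later window should get four injections six hours apart. Since survival there is not well quantified, she should follow pilot litters through nursing and inject less often if losses are heavy.

3. How can she judge the labeling?

At birth, four injections should give about five times the labeled subplate density of one. In adults, she should divide double-positive cells by all NeuN-positive cells in layer 6b at several rostrocaudal levels. Fractions summing to nearly 100% do not prove saturation, because the windows can overlap.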